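Does a faint signal mean that little is there? Gently harvested plant leaf hairs stay pale in a short pectin stain, although vortexed ones colour promptly. The pectin is present, but undamaged cells probably admit the dye slowly.

Likewise, the notochord of a freshly cut tadpole tail stains readily for RNA, while a healed one can look blank because reagents no longer enter. Methods proved on open material can undercount closed material.

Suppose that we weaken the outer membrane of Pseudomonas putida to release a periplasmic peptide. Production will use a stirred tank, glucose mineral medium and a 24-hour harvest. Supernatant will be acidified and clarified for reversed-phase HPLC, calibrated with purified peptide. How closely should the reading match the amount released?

The calibrant is fully exposed, but the product may leave wrapped in membrane, like RNA within the healed tail. In E. coli tanks with strong Lpp knockdown, this assay can miss nearly everything, probably because vesicles enclose the peptide. Suspect a low reading here too, which could get a useful strain discarded. Longer treatment helps the stains, but is not an established fix for acid extraction, so check with detergent.

1. Reserve untreated supernatant early, midway and at harvest.
2. Heat it in SDS sample buffer and run dilutions on a Tricine gel beside purified standards.
3. Quantify the intact band within the linear range.
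4. Use HPLC only if it matches on these reactor samples, however good spiked standard looks. Otherwise, report the gel titer.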